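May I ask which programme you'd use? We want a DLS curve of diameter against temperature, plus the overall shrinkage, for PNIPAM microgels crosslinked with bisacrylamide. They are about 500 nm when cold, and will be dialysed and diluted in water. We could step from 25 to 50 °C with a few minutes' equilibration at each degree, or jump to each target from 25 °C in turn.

The choice would matter if the particles remembered how they had been heated. That can happen when chains are free to separate and regroup into new objects. Uncrosslinked PNIPAM particles appear to do so, which may explain why slow steps can hide most of their size reduction.

Your bisacrylamide, however, joins the chains of each microgel into one covalent network. It expels water and takes it up again while remaining the same particle, and generally reaches an equilibrium diameter at each temperature. Repeated jumps would only take longer. Use the stepped programme, and take both the curve and the overall shrinkage from that single run.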